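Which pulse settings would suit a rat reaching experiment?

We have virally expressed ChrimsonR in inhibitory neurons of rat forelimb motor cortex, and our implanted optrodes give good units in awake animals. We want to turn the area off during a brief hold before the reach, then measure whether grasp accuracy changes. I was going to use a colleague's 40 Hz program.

Try slower trains first. Cortex can remain inhibited long after the opsin and synaptic currents should have faded, so 40 Hz during the hold could directly impair the reach.

In mice, 10 Hz with 2 ms, 2 mW pulses can be sufficient for motor cortex, versus 20 Hz for superior colliculus. Those tentative values may not carry over to rats. Use your optrodes to step through 5, 10, 20 and 40 Hz, watching both suppression and recovery. Settle on the lowest rate that leaves suppressed units nearly silent yet active again for the reach.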